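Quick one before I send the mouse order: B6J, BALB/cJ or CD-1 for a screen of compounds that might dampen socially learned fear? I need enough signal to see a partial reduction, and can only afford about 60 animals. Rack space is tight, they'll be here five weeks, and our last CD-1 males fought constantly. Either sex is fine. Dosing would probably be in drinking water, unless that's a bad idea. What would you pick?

I'd order female B6J, about eight weeks old. They show reliable observational freezing, giving you room to see a reduction, and usually live peacefully four or five to a cage. BALB/cJ tend to respond weakly in this task, and outbred CD-1 are likely to add variability.

- Sixty mice could give you 48 observers and 12 demonstrators, if your protocol permits reuse. Balance reuse across treatments, since experienced demonstrators behave differently. Otherwise, you have 30 pairs, enough for vehicle and one compound.
- With 48 observers, I'd run vehicle and two compounds at 16 each. That gives about 80% power for a one standard deviation difference per comparison, so more groups would risk missing partial effects.
- I'd avoid drinking water, because intake varies with taste and the cage becomes your experimental unit. For acute effects, inject intraperitoneally about 30 minutes beforehand, adjusting for each compound. For chronic dosing, train mice to take individual doses in sweetened jelly. Separate them only briefly for dosing, since housing B6J observers alone, even from the day before watching, may weaken their fear learning and shrink your signal.
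- Allow a week to acclimate and a week for handling and mock dosing, and mix treatments within cages.

Run a short open field test at the same dose, because sedation can look like freezing and hyperactivity like reduced fear. Confirm any hit in males later.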